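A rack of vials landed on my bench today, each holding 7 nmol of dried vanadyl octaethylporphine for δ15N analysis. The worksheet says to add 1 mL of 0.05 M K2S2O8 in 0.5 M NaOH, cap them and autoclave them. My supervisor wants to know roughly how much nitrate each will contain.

I expect about 28 nmol above the blank, since each molecule carries four nitrogens. It is tempting to predict far less for a hydrophobic film that has had no ultraviolet treatment, but persulfate this alkaline converts it almost completely. Reports of poor recovery seem to reflect the recipe, probably a shortage of base, so I will not apply their discount. The evidence covers only pure standards, and I will verify my prediction by dividing blank-corrected nitrate by 28 nmol. Any shortfall sends me to the hydroxide first.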